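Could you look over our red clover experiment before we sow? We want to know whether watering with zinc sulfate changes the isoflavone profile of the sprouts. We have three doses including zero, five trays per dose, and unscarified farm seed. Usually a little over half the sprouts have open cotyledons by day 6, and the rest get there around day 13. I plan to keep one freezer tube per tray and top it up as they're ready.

Sprouts from one lot that reach the same stage a week apart can differ in phenolics more than a treatment makes them differ, and can react differently to it. Topping up one tube would average those reactions. If zinc slows germination, it could also shift your readings just by changing the blend.

Here is what I would do.

1. Confirm your two picking windows with about 200 seeds, and sow enough for the smaller pick to yield around 0.1 g dry per tray.
2. Give each tray an early tube and a late tube. Collect the same organs at full cotyledon expansion, counting but omitting overgrown sprouts.
3. Record numbers, lengths and dry masses, and assay the tubes separately.
4. Test dose, pick and their interaction for each isoflavone, treating tray as random.
5. Judge zinc by comparing early with early and late with late, and show how biomass divides between picks.

I am extrapolating from sparse melon evidence, so let this run show whether clover behaves similarly. Late sprouts also spend longer in zinc, so don't attribute differences to germination speed alone.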